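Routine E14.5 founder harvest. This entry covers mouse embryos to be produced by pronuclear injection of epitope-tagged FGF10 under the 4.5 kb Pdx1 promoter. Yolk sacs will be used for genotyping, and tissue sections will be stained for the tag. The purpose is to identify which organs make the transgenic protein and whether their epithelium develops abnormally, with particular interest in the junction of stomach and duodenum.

Each founder comes from a separate integration event, and each slide shows only a sliver of that embryo's expression pattern. With this construct the pattern extends to lung, which becomes enlarged and malformed in about half of founders. An abdominal dissection alone misses it.

1. Keep the harvest prenatal, because some founders die around birth.
2. Remove the whole lung with the stomach, duodenum and pancreas from every embryo, so nothing is discarded before genotyping.
3. Give each lobe its own identifier and divide it for RNA and histology. One lobe may be the only one affected.
4. Support tag staining with transgene-specific RT-PCR and in situ hybridization, because the secreted protein travels beyond the cells making it.
5. Take sections at intervals through each block, since the strongest expressers are solitary cells or small patches.
6. Process nontransgenic littermates in parallel. An unstained, well-formed founder lobe may have had earlier exposure and cannot replace them.

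Sign off a founder only after every lobe has been compared with its littermate counterpart.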